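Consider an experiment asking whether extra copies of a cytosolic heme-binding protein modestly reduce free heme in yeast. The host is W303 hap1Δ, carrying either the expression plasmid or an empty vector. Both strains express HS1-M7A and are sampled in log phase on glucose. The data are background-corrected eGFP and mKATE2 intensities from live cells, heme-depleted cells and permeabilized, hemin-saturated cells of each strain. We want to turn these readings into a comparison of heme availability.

Heme binding quenches eGFP while leaving mKATE2 largely unaffected. If a fraction f of sensor molecules is bound, the green-to-red ratio is therefore a weighted average:

R = (1 − f)R_empty + fR_full.

Rearranging gives f = (R − R_empty)/(R_full − R_empty).

For simple equilibrium binding, f = H/(K + H), where H is free heme and K is the dissociation constant. A small fractional change in H shifts f in proportion to f(1 − f), so sensitivity peaks at half occupancy and vanishes at either extreme.

Functional Hap1 lowers H enough to leave M7A usually near zero, which favors HS1 for depletion in ordinary W303. This host, however, has HAP1 deleted. M7A should therefore be roughly 25-60% occupied, while HS1 would be almost saturated. The standard M7A analysis is appropriate.

Calculate f for every replicate using its own strain's depleted and saturated limits, and compare the two strains. A decrease beyond replicate noise indicates less free heme. Report f itself, because solving for H requires assumptions about affinity and oxidation state.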